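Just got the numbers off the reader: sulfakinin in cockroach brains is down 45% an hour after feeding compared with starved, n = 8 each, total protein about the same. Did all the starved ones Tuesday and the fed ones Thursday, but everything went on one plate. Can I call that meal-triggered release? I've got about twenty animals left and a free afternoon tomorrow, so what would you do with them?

Not yet. You have lower brain sulfakinin in the fed group, which fits release, but feeding is completely confounded with day. One plate removes differences between plates, and similar protein is reassuring, but neither rules out a difference in dissection, extraction, storage or time of day. Content also reflects synthesis, transport and breakdown, so even a real drop doesn't establish release.

I'd use tomorrow to repeat the comparison with ten fed and ten starved, because a 45% drop is worth confirming and extra groups would spread the animals too thin. Remove food now, leave water, and match the original starvation period, postponing if that needs longer. Pair animals by sex and size, randomly choose one of each pair to feed, and handle the other identically with an empty dish. Stagger the starts by about ten minutes per animal, or whatever your dissection takes, so each is sampled an hour after its meal or sham meal. Alternate which goes first, and check the crop to confirm that the fed ones ate.

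Keep the dissection boundaries constant, especially whether the corpora cardiaca are included, since losing them could lower sulfakinin while barely changing total protein. Check that each brain is complete and freeze it immediately. Extract everything in one batch and run coded duplicates on one plate. Add a few leftover Tuesday and Thursday extracts if there's room, and analyse the new experiment separately, reporting the difference with its confidence interval.

I'd also collect haemolymph just before each dissection, into cold acidified methanol, then spin it and freeze the supernatant. You may need to pool within groups and concentrate on C18 to detect anything. A rise would support release, although the gut could contribute, and no rise wouldn't exclude an earlier pulse or release within the brain.

If the drop repeats, you can say that feeding reduces brain sulfakinin immunoreactivity, consistent with release, and follow up with haemolymph at 5, 15 and 30 minutes. If it disappears, the first result was probably a day effect or chance.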